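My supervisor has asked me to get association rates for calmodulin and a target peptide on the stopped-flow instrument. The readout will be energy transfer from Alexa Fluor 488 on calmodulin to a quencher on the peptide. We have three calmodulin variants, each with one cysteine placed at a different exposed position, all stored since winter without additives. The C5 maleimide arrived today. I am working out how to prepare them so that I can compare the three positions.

A fluorescence trace reports on the dye wherever it happens to be attached. Maleimides prefer thiols, but given time they also modify amines, and a lysine-labeled protein can still give a binding signal that unlabeled protein reverses. If a stored variant has become a disulfide dimer that resists TCEP, my usual TCEP treatment and overnight reaction could make the comparison of positions meaningless.

1. Above all, I must see that reduction worked. For each variant, I will compare untreated and reduced samples by nonreducing SDS-PAGE, watching for material at double the monomer mass. I will begin with 10 mM DTT for 30 minutes at room temperature, adjusting time and concentration if dimer survives. TCEP is not known to fail generally, but I will use it only where a gel supports it.

2. I will reduce each stock using the treatment that left essentially only monomer.

3. I will desalt carefully, as leftover DTT would use up the maleimide, and proceed immediately to limit reoxidation.

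4. Each reaction gets five moles of dye per mole of protein for two hours at room temperature, near pH 7.4, followed by free dye removal. Cysteine-free calmodulin goes through the same procedure and should pick up almost nothing. If a variant labels weakly, I will revisit steps 1 to 3 without extending the reaction or adding dye.

5. I will calculate dye molarity as A493 / (72,000 M⁻¹ cm⁻¹ × path length in cm), aiming for roughly one dye per calmodulin. Any fluorescent dimer that separates in DTT points to attachment outside the cysteine.

6. An intact mass cannot give the position, so I will map tryptic peptides by tandem mass spectrometry. I will search cysteine, lysine and the amino terminus for +698.099 Da and, for hydrolysis, +716.110 Da. Only variants labeled solely on cysteine go into the stopped-flow syringes.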